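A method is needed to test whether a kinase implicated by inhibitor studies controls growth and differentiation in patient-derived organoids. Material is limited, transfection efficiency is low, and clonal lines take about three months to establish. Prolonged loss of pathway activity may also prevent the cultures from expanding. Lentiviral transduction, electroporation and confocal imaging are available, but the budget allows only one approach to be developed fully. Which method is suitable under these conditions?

Use doxycycline-inducible lentiviral CRISPRi in pooled organoids. It avoids cloning and lets cultures expand before reversible knockdown.

1. Validate guides in a cell line to spare material, choosing two plus a non-targeting control.
2. Spinoculate dissociated organoids with an all-in-one dCas9-KRAB vector and 10 µM Y-27632, then select and expand without doxycycline. Bank early, as silencing can occur.
3. Induce with 0.1 to 1 µg/mL doxycycline, including uninduced controls, and confirm knockdown and reduced substrate phosphorylation after four to five days.
4. Image size, EdU, cleaved caspase-3 and lineage markers alongside inhibitor-treated wells.

Both guides reproducing the inhibitor phenotype supports the kinase's role, and cDNA rescue confirms specificity. If only some effects are reproduced and the inhibitor also hits other expressed isoforms, knock down each separately before invoking another pathway, since they may control different outputs. If the large vector gives poor titres in the pilot, develop inducible shRNA instead.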